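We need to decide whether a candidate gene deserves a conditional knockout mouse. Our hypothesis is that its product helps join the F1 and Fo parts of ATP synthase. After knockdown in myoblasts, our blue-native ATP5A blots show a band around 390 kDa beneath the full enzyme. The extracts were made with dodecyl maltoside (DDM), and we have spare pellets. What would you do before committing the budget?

Most people would first repeat the blot with digitonin or less DDM, and trust the band if it persisted. Yet all those runs contain Coomassie G-250, which can itself separate F1 from Fo. It could create the very intermediate your hypothesis predicts, and it may affect knockdown and control unequally.

Let the decision rest on high-resolution clear-native PAGE.

1. Extract the spare pellets at one DDM-to-protein ratio, titrated from a starting range of 1–2.5 g/g.
2. Exclude Coomassie from every solution. Load with glycerol and Ponceau S, and put 0.05% sodium deoxycholate plus 0.02% DDM in the cathode buffer.
3. Separate 5–10 µg on a cold 3–12% gel without losing the front.
4. Express the roughly 610 kDa band as a share of all ATP5A in its lane, treating this as semi-quantitative. Confirm that band with an ATP8 antibody.

The dye effect is documented only qualitatively and spares some samples, so also run one knockdown extract in both systems. Free F1 that persists without dye, and is scarce in controls, supports pursuing the mouse. If it appears only with dye, this band cannot justify the expense.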